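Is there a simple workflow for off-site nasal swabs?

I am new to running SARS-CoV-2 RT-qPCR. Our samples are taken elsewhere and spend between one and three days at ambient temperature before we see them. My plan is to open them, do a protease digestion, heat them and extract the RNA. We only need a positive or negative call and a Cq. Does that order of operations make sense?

I would put the protease in before the tubes ever leave your lab. Otherwise, RNases from the nose have the entire trip to attack your target, and you must uncap untreated specimens to dose them.

People tend to avoid this because they assume diluted proteinase K spoils without buffer. It actually keeps well enough in water to allow about two weeks of storage, refrigerated or at room temperature. A Tris, EDTA, Tween and DTT mixture can keep worse.

Dilute 20 mg/mL stock fiftyfold in nuclease-free water and dispense 1 mL per tube. Have collectors drop the swab directly in. No later than day three, give the closed tube 30 minutes at 37°C followed by 30 minutes at 75°C, and extract. Regard it as infectious until that heat step is validated on your equipment. These specimens won't suit culture or antigen tests.

The time limits are only lightly supported. To check shelf life, let dilutions of old and new enzyme digest BSA for an hour, and compare disappearance of the 66 kDa gel band. Run paired patient swabs before issuing results.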